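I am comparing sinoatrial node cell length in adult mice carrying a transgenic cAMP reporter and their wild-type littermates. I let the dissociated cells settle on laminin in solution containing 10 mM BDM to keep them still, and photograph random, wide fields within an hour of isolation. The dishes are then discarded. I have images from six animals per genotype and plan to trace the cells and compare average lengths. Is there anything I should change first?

You can go ahead with the images you have. BDM becomes a concern when it is trusted to maintain shape through about 40 hours of culture. Over that period cells shorten and round up despite it, leaving a few deceptively fresh examples, and 20 µM (S)-nitro-blebbistatin is the better supplement. Your cells are photographed within an hour and never cultured, so that slow deterioration has no opportunity to develop. There is no reason to replace the drug or add a culture comparison.

Code the files to hide genotype, calibrate the scale, and trace each cell along its midline. Apply the same inclusion rule to both groups, and say whether it admits cells rounded by the dissociation. Average the lengths within each mouse, then compare genotypes using animals as the replicates. Report the difference with its confidence interval. Fresh cells typically average around 90 µm, which gives you a rough check on calibration.

Reports on these supplements in culture are mixed, so if you later keep cells for two days, check whole fields at the start and end yourself.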